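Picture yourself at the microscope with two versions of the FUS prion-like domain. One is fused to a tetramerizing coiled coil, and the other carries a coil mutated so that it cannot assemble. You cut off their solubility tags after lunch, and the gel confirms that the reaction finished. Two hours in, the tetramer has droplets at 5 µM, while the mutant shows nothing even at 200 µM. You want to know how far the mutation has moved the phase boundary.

You cannot tell yet, and you cannot even say that it lies above 200 µM. Weakly interacting proteins like this may look clear for ten to twelve hours after cleavage and then condense, probably because they nucleate slowly. Scoring this afternoon risks exaggerating your mutation's effect. So seal the samples as soon as the protease goes in, keep the temperature steady, and score both proteins together after at least twelve hours. That figure is only a starting point, so check again at twenty-four, and wait longer if the boundary is still dropping.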